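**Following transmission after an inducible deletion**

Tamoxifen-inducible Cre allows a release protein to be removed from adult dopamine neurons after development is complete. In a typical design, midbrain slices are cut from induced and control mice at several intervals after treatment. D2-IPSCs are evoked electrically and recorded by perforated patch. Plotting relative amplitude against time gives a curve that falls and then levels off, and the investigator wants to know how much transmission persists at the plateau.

Part of this plateau belongs to cells that never lost the gene. Norepinephrine axons near the electrode also drive D2 receptors, and their share grows as dopamine neuron output declines. Initially minor, it can reach about half of the late response. The raw curve consequently levels off too high, whichever recording configuration is used.

At every interval, apply the same sequence to both genotypes, using each slice once and stimulating every minute. Establish a baseline, then superfuse the α2 agonist UK14,304 (1 µM, about eight minutes) to inhibit the norepinephrine axons. Replace it with idazoxan (1 µM, about eight minutes), which should reverse true inhibition but will not reverse rundown. Average three stable peaks per condition.

With the mouse as the unit, plot 100 × mean induced amplitude / mean control amplitude, taking both in UK14,304. Show the raw curve for comparison. The size of the correction is sparsely documented and should be checked locally: the drug ought to remove similar absolute currents from both groups. Even the corrected plateau may reflect persisting protein or incomplete suppression.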